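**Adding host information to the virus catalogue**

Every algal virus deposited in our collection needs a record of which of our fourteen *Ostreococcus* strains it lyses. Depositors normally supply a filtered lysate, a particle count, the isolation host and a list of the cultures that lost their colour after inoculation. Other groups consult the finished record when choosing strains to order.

Depositors' lists usually come from watching flasks collapse, so they reflect the format as well as the virus. With poorly susceptible strains, perhaps half of plate positives go unseen. This estimate is too narrowly based to correct a list.

1. Run all fourteen strains in agarose and liquid, because either can miss lysis. Share lysate, starters, light and temperature to keep them comparable.
2. Spot 3 µl twice onto exponential-phase cells in 0.15% agarose. Grade clearing on day seven, including small or turbid spots so that weak responses are retained.
3. Mix about 10^6 cells and 10^7 particles per ml. Inspect infected/control fluorescence throughout fifteen days, because lysis may be late or followed by regrowth.
4. Calculate ln(final/initial particle concentration), because production can occur without collapse. Verify rises by titrating on the isolation host against a cell-free control.
5. Retest conflicts by dilution, because discrete plaques distinguish propagation from clearing by concentrated lysate.
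6. Enter both formats and production separately, so users know what to expect. Write "assay-dependent" for reproducible conflicts and "no detected lysis" for double negatives.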